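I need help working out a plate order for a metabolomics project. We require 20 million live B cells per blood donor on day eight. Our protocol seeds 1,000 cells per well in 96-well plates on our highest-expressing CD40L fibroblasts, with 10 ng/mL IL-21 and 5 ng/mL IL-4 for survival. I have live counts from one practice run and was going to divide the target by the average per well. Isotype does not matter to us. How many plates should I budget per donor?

Settle the medium before doing that division, or you may buy far more plates than necessary. Your practice run used a potentially poor pairing. In IL-21 cultures, IL-4 can decrease survival and expansion at a fifth of your dose, especially on feeders rich in CD40L. You have no need for IgE, so plan on IL-21 alone.

1. Pilot several donors with zero IL-4 and your current dose, in randomised replicate wells. Include a weaker feeder clone under both conditions if you have one, at about 4,000 feeders per well.
2. Measure viability and absolute live B cells on day eight, ranking feeders separately for each medium. Your existing clone may do very well once IL-4 is gone.
3. Confirm the winner in new donors, since little is known about how consistently people and feeder lines respond.
4. Calculate wells = target ÷ (cells seeded × fold expansion × fraction recovered), using a conservative confirmed expansion.

For illustration, hundredfold growth and 80% recovery would require 250 wells, or three plates. Half that growth would require 500 wells, or six plates. Place the order once you have your own figures.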